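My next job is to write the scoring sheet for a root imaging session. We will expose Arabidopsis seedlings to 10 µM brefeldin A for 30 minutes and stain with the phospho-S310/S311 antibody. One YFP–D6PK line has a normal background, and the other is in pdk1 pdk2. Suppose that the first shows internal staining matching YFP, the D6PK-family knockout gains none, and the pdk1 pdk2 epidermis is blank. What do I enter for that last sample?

A blank would mislead me if I were looking at untreated wild-type membranes, since this antibody leaves YFP–D6PK unstained there and reveals it internally after brefeldin A. These seedlings will already have had the drug, though, and the controls would show that the staining worked.

What matters here is the genotype. Plants without the upstream PDK1 kinases show no staining in the root epidermis or cortex after this treatment unless PDK1 is restored. I have no reason to raise the dose or replace the antibody. I'll enter an expected negative and move on.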